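Reading quickly, I would have blamed the drug. Disrupting actin in endothelial cells makes secretory granules fuse with already-fused ones far more often, but only when a labelling antibody is present, trapping their cargo at the exit. Antibody alone does little, so its control looks innocent.

Then I read about calcium indicators in the mouse dentate gyrus. Strong expression of a slow, sensitive one makes neurons more excitable, possibly by buffering calcium, and can bring seizures that early and final checks miss. Both labels interfere with their subject while a sensible check passes.

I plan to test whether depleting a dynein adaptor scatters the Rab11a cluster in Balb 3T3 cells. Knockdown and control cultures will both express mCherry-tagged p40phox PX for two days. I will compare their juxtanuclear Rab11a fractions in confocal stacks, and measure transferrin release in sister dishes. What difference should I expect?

My PX domain grips PI3P in both arms, as the antibody grips cargo, and transferrin release is my reassuring check. But the direction differs. The antibody inflates a drug effect, whereas this probe should shrink my difference by scattering Rab11a in the controls. I could dismiss an adaptor that matters.

Expressed PI3P probes can act like Vps34 inhibitors, removing the pericentriolar compartment while transferrin exits on schedule. Lowering the dose helps with the calcium indicator, but choosing dimmer cells gives me no such assurance. I will cross knockdown and control with PX, its non-binding R57Q version and no probe, staining Rab11a and γ-tubulin throughout. Controls without a binding probe should keep about half their Rab11a juxtanuclear. I will estimate the adaptor's effect from the probe-free pair.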